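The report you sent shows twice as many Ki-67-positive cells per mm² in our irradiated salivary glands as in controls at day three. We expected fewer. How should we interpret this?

I wouldn't read it as increased regeneration yet. Cells per mm² depends on how tightly cells are packed and which types are present, and that figure alone can't show that more of the gland's epithelium is dividing. These are the explanations I would consider, likeliest first.

1. The extra positive cells may be a different population. Irradiation can bring in inflammatory cells, and ducts and stroma can respond differently from acini. Adult glands have so little baseline proliferation that a modest addition doubles the count. Look at where the positive nuclei sit and score each compartment separately, adding CD45 with an epithelial marker such as E-cadherin if their identity is unclear. With DAB, even non-dividing granulocytes may stain weakly and be counted, so if you see pale brown lobed nuclei, check whether the increase holds for strongly stained nuclei alone, bearing in mind that this also drops some cycling cells.
2. The tissue may have shrunk. Acinar cell shrinkage and loss pack the remaining nuclei closer together, although this alone would need to be severe to double the density. Compare total nuclei per mm² and gland weights, and express Ki-67 as a percentage of nuclei.
3. The cells may be in cycle but arrested. Ki-67 can persist in cells held at a damage checkpoint, particularly in G2. High Ki-67 with few mitoses or little mitotic phospho-histone H3 staining would support this.
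4. Compensatory proliferation may have begun. This is well recognised in irradiated salivary glands after an initial suppression, with timing that depends on dose and species, so your expected dip may have come before day three. Mitoses should then rise along with epithelial Ki-67.

The quickest check uses the existing images. Inspect the detection overlays to confirm that real nuclei were counted, then recalculate percent positive for acini, ducts and stroma, with each animal as one replicate. If the difference disappears, packing or a changed mix of cells explains it. If it persists in epithelium, stain adjacent sections for phospho-histone H3.

Should that remain ambiguous, sample days one, three and seven with an EdU pulse two hours before collection. For now, describe the finding as increased Ki-67-positive cell density.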